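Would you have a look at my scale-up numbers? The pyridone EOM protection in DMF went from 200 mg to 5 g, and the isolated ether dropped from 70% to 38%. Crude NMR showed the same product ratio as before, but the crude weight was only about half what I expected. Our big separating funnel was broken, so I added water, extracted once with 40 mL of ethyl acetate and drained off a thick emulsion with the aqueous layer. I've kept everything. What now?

Your missing product is very likely in the emulsion and aqueous layer you kept. The numbers fit, since half the expected crude at the same ratio predicts about 35%, and you isolated 38%. One 40 mL extraction is too little for a 25-fold scale-up, especially as aqueous DMF holds on to both ethyl acetate and product.

Recover it today if you can, because the EOM ether is acid sensitive and leftover EOM chloride hydrolyses to give HCl. Working in the hood, check the pH and bring it to 7 or 8 with bicarbonate if needed. Dilute to at least five volumes of water per volume of DMF, add some salt and 100 mL of ethyl acetate, and stir gently. If the emulsion persists, filter everything through Celite and rinse the pad well with ethyl acetate, since any solid could be product.

Separate the layers and extract three more times with 100 mL each, continuing until the last extract shows no product by TLC. You can use a small funnel in portions, or stir in a large conical flask and draw off the top layer by cannula. Wash the combined extracts three times with 50 mL of 5% lithium chloride to remove DMF, then with brine. Dry over sodium sulfate and concentrate below 40 °C.

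Weigh the residue and take an NMR before combining it with anything. You're hoping for roughly as much crude again, which after your usual purification would bring the total near 60 to 70%. If you see much more starting pyridone than before, some ether has hydrolysed on standing and can be reprotected. If little comes out, check any precipitate and extract the aqueous layer with 3:1 chloroform/isopropanol, which is better at recovering the free pyridone.

For the next batch, keep the reaction conditions and use this workup from the start. If your ether is a solid, try pouring a small portion of the quenched mixture into ice water, as you may be able to filter it off instead.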